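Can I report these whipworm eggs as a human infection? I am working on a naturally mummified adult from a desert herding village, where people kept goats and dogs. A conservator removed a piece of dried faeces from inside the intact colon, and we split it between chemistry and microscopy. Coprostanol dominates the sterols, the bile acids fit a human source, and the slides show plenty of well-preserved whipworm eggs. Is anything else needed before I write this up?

You can go ahead and report human whipworm infection. The producer would be in doubt if this were a loose dropping from the village floor. Where dogs lived, such a piece can have convincingly human lipids and yet be rich in dog DNA, so it needs a host DNA check before its parasites are credited to people. Your sample came from inside an intact human colon, which already establishes whose faeces it is. Sequencing for the host would not change that. Describe the sampling position, document the eggs, and cite the lipids as support.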